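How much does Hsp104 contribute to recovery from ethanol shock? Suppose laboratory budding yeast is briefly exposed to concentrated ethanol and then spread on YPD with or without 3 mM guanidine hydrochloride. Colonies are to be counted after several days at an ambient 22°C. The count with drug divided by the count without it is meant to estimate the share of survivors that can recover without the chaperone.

A cell is counted only if it both recovers and grows into a visible colony. Write the count as N × r × g, where N is the number plated, r is the probability of recovery, and g is the probability of subsequent visible growth. With equal plating, the proposed ratio is

R = (r with drug / r without) × (g with drug / g without).

R measures recovery alone only when the second factor is close to one. For wild-type laboratory yeast on rich agar near 22°C, that assumption is unsafe: 3 mM guanidine inhibits colony growth and can abolish it. R could thus approach zero even if recovery were untouched. Dividing by an unshocked control cannot rescue an experiment in which that control also yields no colonies.

At 30°C the dose barely affects growth, so temperature is the thing to change. Plate shocked and unshocked wild type on both media and incubate everything at 30°C. Report R for shocked cells divided by R for unshocked cells as the drug's effect on recovery, and run an HSP104 deletion alongside to test the chaperone's part in it.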